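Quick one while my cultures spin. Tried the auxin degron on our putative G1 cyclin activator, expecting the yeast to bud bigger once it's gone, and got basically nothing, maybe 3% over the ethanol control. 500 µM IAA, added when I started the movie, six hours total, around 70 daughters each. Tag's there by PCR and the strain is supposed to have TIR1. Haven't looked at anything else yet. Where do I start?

Start with a western to see whether the protein actually disappears, since poor depletion is my best bet. Sample a log-phase culture at 0, 15, 30, 60 and 120 minutes after IAA, plus six hours, and blot for the tag. Your 500 µM is a normal dose, and 3% with 70 daughters could easily be noise.

If the protein doesn't budge, suspect TIR1 first. Confirm that it's present and expressed, and check its promoter, because a GAL version will be off in glucose. Then sequence the tag junction and try fresh IAA, ideally alongside a degron strain known to work. If depletion is only partial, move the tag to the other end or switch to OsTIR1(F74G) with 1 to 5 µM 5-Ph-IAA.

If it disappears promptly, compare your ethanol control with the untagged parent. The tag or leaky degradation may already have made the cells large, and F74G helps with the leak. Otherwise, repeat with an hour or two of pretreatment, keep IAA in the pad or flow medium, and minimise blue light, which breaks it down. Should that still show nothing, try a bck2 deletion background or a poorer carbon source, where redundancy may hide less.

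For today, rescore your movie using only daughters born at least an hour after addition, since earlier ones may have passed Start before depletion. Also compare minutes from birth to budding at matched birth size, skipping daughters born in the last 100 minutes. If IAA or depletion slows growth, cells could spend longer in G1 yet bud no bigger.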